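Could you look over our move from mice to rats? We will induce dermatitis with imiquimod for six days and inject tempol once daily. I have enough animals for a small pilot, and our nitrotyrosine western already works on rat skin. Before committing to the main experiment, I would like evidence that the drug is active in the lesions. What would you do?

Build the pilot around skin frozen 30 minutes after an injection. In mice, tempol lowers nitrotyrosine that quickly, yet the signal rebounds by the next day even as the lesions benefit, so a routine terminal harvest can hide its activity.

Rats may follow a different clock. Add collections at a few hours and just before the next dose is due, each with time-matched vehicle animals. Stagger dosing to hold those intervals exactly. Use the time that shows clear suppression in your main experiment, and state it alongside the result.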